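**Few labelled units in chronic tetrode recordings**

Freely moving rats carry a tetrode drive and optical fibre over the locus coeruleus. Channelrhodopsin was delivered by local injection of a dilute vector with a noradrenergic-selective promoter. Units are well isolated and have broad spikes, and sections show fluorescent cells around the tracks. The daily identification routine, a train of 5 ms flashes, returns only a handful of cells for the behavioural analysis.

Lengthen the pulses to 1 s and classify by firing rate. Deliver ten to twenty at roughly 20 mW, spaced by 15–20 s. A unit is tagged if it repeatedly fires more than in the second before onset (paired permutation test, p < 0.01) and its waveform matches its spontaneous spikes across channels. Keep that label however badly it follows flashes, and do not downgrade it to ambiguous.

A flash often ends before a weakly expressing cell has charged to threshold. Latency and jitter therefore say more about photocurrent than about connectivity, and a locking requirement can miss a third to a half of excitable units, although that estimate is rough. Accepting slow responses should add few false tags, as these neurons seem to inhibit rather than excite untransduced cells nearby.

Use this fix only if opsin is confined to dopamine β-hydroxylase-positive cells. Not every laboratory finds the same, so validate it locally. Look for simultaneously recorded unresponsive units as evidence against arousal or heating, illuminate opsin-free animals, and collision test any critical projection identity.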